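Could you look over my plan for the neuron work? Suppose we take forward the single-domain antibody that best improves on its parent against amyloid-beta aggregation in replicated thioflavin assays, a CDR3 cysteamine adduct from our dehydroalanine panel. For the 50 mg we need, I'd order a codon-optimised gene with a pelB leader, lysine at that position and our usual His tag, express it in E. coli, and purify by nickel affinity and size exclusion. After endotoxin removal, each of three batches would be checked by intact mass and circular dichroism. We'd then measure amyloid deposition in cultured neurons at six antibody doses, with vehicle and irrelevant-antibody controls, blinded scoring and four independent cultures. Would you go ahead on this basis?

The protein you would order differs from the one that won your screen. Cysteamine addition to dehydroalanine gives thialysine, so lysine is the natural substitute, but replacing the sulfur with a methylene slightly alters the geometry and makes the amine more basic. Both side chains should be mostly protonated in culture medium, so charge is unlikely to be the problem.

Stereochemistry concerns me more. Dehydroalanine has lost the alpha carbon's chirality, and thiol addition usually returns a mixture of D and L forms. Your improved thioflavin result could come from placing a positive charge in CDR3, which lysine should reproduce, or from a D residue reshaping the loop, which ordinary expression cannot. Replicating the assay doesn't distinguish these. Lysine may well work, but I wouldn't stake 50 mg on it untested.

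Your later checks would not reveal the loss. Intact mass would confirm the sequence you ordered, and circular dichroism would confirm the overall fold while saying little about one loop. Even a clean dose response in neurons could mislead, because an antibody with only the parent's activity might still beat vehicle and an irrelevant antibody. The remaining design looks sound, as periplasmic expression suits the disulfide, size exclusion and endotoxin removal address the likely contaminants, and blinding and independent cultures protect the scoring.

Order the gene, but make a small batch first and compare it with the adduct and the parent across matched concentrations in your existing thioflavin assay. Scale up if it retains the adduct's advantage, and otherwise make the material by the original chemical route. In either case, add the parent to the neuron experiment at the same six doses, so that any extra protection can be credited to the CDR3 change.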